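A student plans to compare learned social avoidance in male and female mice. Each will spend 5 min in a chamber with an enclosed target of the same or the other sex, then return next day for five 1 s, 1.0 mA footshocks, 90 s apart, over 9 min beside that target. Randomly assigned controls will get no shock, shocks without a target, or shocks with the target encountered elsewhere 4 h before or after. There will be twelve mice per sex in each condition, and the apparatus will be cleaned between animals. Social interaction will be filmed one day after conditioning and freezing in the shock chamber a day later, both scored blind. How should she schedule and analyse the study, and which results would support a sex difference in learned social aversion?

I picture the mouse meeting a harmless neighbour for five minutes, then returning the next day to five strong shocks beside it. That brief familiarity could weaken learning slightly, but is unlikely to prevent it. The mouse leaves aroused and smelling of stress, so I would keep it away from animals still waiting. Four hours separates a control's encounter well from the shocks, and by the next day acute distress has subsided while memory remains.

Could company, or sex, change how much fear is acquired? A companion can buffer stress, but would have to substantially weaken five 1.0 mA shocks, and I expect strong conditioning in every shocked group. Each sex also has its own shocked controls, and the final chamber visit checks for a large imbalance. The intervening social test, held elsewhere, should extinguish little chamber fear. Since freezing can saturate, I would also film its rise across shocks.

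I would schedule familiarisation on day 1, conditioning on day 2, social testing in a distinct arena on day 3 and freezing on day 4, balancing sexes and conditions across sessions at consistent times. I would model interaction time by subject sex, condition and target sex, with the main contrast asking whether the paired-versus-unpaired reduction differs between sexes. If the twelve are split between target sexes, that comparison has six per cell and is exploratory. A sex-by-condition interaction, with one sex showing greater avoidance specifically after pairing and broadly comparable freezing across shocked groups, would support a sex difference in learned social aversion.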